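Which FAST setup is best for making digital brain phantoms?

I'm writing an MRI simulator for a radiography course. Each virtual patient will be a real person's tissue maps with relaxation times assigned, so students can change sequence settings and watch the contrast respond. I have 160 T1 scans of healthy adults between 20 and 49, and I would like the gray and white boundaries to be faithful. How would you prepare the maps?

Most people would start FAST from the MNI priors and perhaps average the results into custom ones. However, even that initialization can shift tissue boundaries consistently, and the average would pass some of the shift into your phantoms.

Instead, segment the bias-corrected, extracted brains in native space with no priors, and check for common mistakes. For each decade, match gray matter intensities, align rigidly to MNI and average. Refine that template through increasingly fine nonlinear registration and averaging until the root mean square change flattens. Warp the partial volume maps onto it and average each tissue.

Then register those age-matched priors to each individual and rerun FAST with `-A` (maps), `-a` (transform) and, crucially, `-P`, so they also shape the final labels.

The evidence comes mainly from younger healthy adults and is modest. Check held-out, hand-labeled scans using signed volume errors and Dice, which is twice the overlap divided by the summed mask sizes. Include MNI-seeded and prior-free runs. Expect better gray matter than without priors, though white matter may not improve.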